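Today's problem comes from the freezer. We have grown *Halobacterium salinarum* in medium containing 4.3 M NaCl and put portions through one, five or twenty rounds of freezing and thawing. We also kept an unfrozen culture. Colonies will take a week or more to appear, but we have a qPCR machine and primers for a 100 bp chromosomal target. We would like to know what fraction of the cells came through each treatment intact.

DNA from a dead cell amplifies just as DNA from a live one does, unless something blocks it. Propidium monoazide, or PMA, does that by entering damaged cells and attaching to their DNA under light. However, brine weakens it, and the protein S-layer apparently obstructs it. Add it straight to your medium, and a dead culture will look partly alive.

You cannot simply add water, because survivors may burst. They do tolerate 2 M NaCl when sucrose supports them, and EDTA can then disaggregate the S-layer without costing you live signal. You must also replace those primers with a pair spanning about 580 bp. Expect dead cells to be delayed by over ten cycles with both changes, but only about six without EDTA, or three with your short target.

So, pellet the cells and gently resuspend them in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. Add EDTA to 5 mM. After ten minutes, check that live rods have become spheres, adding more EDTA if necessary. Divide the suspension in two and give one half 50 µM PMA. Keep both dark for ten minutes, shaking occasionally. Illuminate both for forty minutes, gently shaking on ice, 0.5 cm from 470 nm LEDs in a foil-lined box. Lyse 5 µl in 45 µl water, vortex for one minute, and use 1 µl per 10 µl reaction.

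Now calculate ΔCt, the Ct with dye minus the Ct without. With efficient amplification, the intact fraction is about 2^−(ΔCt − live ΔCt). Your unfrozen culture should give a ΔCt near zero, and cells killed at 70°C for ten minutes should give at least ten. Calibrate with mixtures of the two, and report modest losses as ranges.

Remember that this counts intact membranes and rests on one strain. Thawed survivors might be fragile, so compare with colony counts and live/dead microscopy on aliquots taken before the buffer change.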